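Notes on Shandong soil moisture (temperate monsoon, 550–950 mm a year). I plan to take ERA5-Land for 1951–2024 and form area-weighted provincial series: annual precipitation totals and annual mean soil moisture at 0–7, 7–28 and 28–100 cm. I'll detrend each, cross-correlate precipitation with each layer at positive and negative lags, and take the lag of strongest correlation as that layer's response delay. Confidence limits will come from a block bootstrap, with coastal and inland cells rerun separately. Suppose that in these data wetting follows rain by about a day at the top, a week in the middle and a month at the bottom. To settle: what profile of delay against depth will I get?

The lags I can test are set by the time step of the series. With one value per year, the cross-correlation is evaluated at zero, plus or minus one year, and so on. Delays of a day, a week and a month are roughly 0.003, 0.02 and 0.08 of that step. Most of Shandong's rain falls from June to September, so even the bottom layer responds within the same calendar year, and a wet year will pair with wet soil in that year at every depth.

Water stored through the dry winter could raise the correlation with the following year's soil moisture, especially at 28–100 cm. That would reflect how long the soil stays wet, and would not measure how long wetting takes. The block bootstrap cannot restore timing that averaging has removed, and the coastal and inland series will have the same limitation.

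To resolve the delays, I need to go back to daily ERA5-Land values, or hourly ones for the top layer, remove the seasonal cycle and trend, and cross-correlate the anomalies over roughly 90 days either way. Monthly values would still merge the upper two layers.

As planned, I should get a flat profile, with the strongest correlation at a lag of zero years in all three layers. The soil will appear to respond immediately at every depth, although the real delay grows from a day to a month.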